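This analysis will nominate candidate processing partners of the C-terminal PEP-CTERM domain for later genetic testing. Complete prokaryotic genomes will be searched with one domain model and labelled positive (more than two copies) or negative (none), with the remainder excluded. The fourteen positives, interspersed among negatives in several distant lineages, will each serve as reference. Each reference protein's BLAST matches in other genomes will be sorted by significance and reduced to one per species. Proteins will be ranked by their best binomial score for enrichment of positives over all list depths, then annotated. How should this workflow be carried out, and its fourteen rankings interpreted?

A true partner must survive labelling, searching and scoring. Excluding genomes with one or two copies removes doubtful labels, and keeping one match per species stops paralogues from inflating counts. Varying list depth then lets a partner's close homologues separate from distant relatives with other functions.

That freedom also flatters coincidental matches, but only modestly. If positives make up roughly 7% of genomes, fourteen leading a list have a nominal probability near 10⁻¹⁶. Trying hundreds of depths for thousands of proteins costs only about six orders of magnitude. Shared ancestry can put a few positive relatives first, but because positives are interspersed among negatives in distant lineages, an ordinary inherited protein soon meets negatives. Neither effect is likely to displace a partner that tracks the whole distribution.

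The workflow can therefore proceed as planned, using the positive fraction of included species as the binomial background and treating self-matches consistently. Scores should serve as ranks rather than literal significance values. Top proteins should be grouped into families across the fourteen lists, which share data and are not independent replications. A family recurring near the top in distant lineages is the leading candidate, particularly a membrane protein with conserved, potentially catalytic residues. Other recurring families may belong to an associated pathway, which genetic testing can distinguish from direct processing.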